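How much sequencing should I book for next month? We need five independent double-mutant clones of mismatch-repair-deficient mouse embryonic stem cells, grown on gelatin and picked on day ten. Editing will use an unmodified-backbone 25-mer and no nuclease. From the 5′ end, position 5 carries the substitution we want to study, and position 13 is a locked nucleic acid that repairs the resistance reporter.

The booking depends on how often an unselected passenger arrives with the thing selected. Wherever processing can part them, counting survivors overstates the useful ones, because selection never tests for the passenger.

Ours sits in the stretch of 5′ arm that these cells usually remove, probably by an endonuclease cut. Only about one resistant colony in ten should keep it. For a 95% chance of five clones I'd need about eighty colonies, and a booking for ten would almost certainly leave us short.

Changing the order is easier than expanding eighty clones. Three consecutive phosphorothioate linkages directly on the 3′ side of the substitution, at 5–6, 6–7 and 7–8, bring retention to roughly 90%. I'll spell out those positions, because a terminal block gains nothing and one between 8 and 11 would still mean about eighteen colonies. Then I'll book ten reads, enough even at 70% retention, and keep spare colonies. I'll plate generously, as a 5′ mismatch lowers yield, and check retention at our locus in a protected-versus-plain pilot before confirming the booking.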